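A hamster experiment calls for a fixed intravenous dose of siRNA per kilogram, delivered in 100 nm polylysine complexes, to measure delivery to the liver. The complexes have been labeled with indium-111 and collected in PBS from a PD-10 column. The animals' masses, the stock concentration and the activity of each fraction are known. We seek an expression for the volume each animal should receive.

Desalting can turn some complexes into micron-wide aggregates, so pooled mass M includes a fraction f unfit for injection. Scattering rises steeply with diameter, so even modest f looks large by light scattering. Passage through 0.22 µm PVDF removes that fraction, leaving M(1 − f) minus handling losses, roughly 0.8M. Because recovery depends on formulation, filter first, confirm size, and measure the filtrate's siRNA concentration C. An animal of mass W at dose D needs DW, while volume V supplies CV. Hence V = DW/C. Substituting the stock concentration would underdose it.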